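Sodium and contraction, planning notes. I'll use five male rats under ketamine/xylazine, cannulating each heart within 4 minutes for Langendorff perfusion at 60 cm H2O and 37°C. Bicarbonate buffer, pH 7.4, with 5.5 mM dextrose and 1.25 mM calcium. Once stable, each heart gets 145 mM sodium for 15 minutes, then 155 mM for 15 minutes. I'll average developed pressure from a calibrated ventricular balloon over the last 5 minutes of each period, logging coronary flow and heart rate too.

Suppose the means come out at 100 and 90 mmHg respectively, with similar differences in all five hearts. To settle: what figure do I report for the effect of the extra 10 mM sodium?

Your two measurements differ in perfusion time as well as sodium, and pairing does not cancel that because the order is fixed. However, the averaging windows are only 15 minutes apart. A stable Langendorff rat heart typically loses roughly 5–10% of its developed pressure per hour, or about 1–3 mmHg over your interval. Explaining the whole fall would require about 40% per hour, which should be obvious in your baseline traces.

Adding NaCl also raises osmolarity by about 20 mOsm/L, or roughly 7%. That is part of the intervention, and you would need an osmotic control to isolate the ion's contribution. Still, sodium has a ready mechanism: a steeper gradient favours calcium extrusion through sodium–calcium exchange, weakening contraction in the direction you see.

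Report a fall of 10 mmHg, or 10%, on raising sodium from 145 to 155 mM, with the confidence interval from the five paired differences and the accompanying heart rate and flow. State that the order was fixed and that drift may contribute a small part, without subtracting an assumed correction. A final return to 145 mM would be an inexpensive check, and I would expect pressure to recover most of the way.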